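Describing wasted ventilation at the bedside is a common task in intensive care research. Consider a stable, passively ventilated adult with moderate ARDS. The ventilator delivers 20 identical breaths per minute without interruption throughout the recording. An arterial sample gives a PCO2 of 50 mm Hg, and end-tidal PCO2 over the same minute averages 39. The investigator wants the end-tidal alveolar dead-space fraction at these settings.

The standard calculation applies. It expresses the difference between arterial and end-tidal PCO2 as a fraction of the arterial value.

Treating that difference as dilution becomes misleading when the fraction is carried over to a very different breath. After a 10-second end-inspiratory hold and a 4-second expiration, for example, exhaled PCO2 slightly exceeds arterial PCO2 on average, and the baseline fraction no longer predicts it. In this recording, ventilation is regular and uninterrupted, and the question concerns those same breaths. No allowance for a pause is needed.

Proceed as follows.

1. Confirm that the ventilator settings and circulation were steady around the time of sampling, and that the circuit had no appreciable leak.
2. Inspect the capnogram for a zero inspiratory baseline and a consistent expiratory shape. Check the flow trace for breathing efforts.
3. Average the end-tidal values over the minute in which the blood was drawn, and express both measurements in the same units.
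4. Calculate the fraction as (PaCO2 − end-tidal PCO2)/PaCO2. Here it is (50 − 39)/50, or 0.22.
5. Report the result with the tidal volume, respiratory rate, inspiratory time and positive end-expiratory pressure.
6. Obtain a new pair of measurements if the settings or the patient's condition change.

The result means that end-tidal PCO2 is 22% below arterial PCO2 during this pattern of ventilation. It is an index of inefficient gas exchange, to which shunt and uneven emptying also contribute, so it should not be read as the literal share of lung that lacks blood flow. It also excludes the dead space of the conducting airways. An investigator who wants total physiological dead space needs mixed expired PCO2 in place of the end-tidal value. For the question asked, 0.22 is the figure to report.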